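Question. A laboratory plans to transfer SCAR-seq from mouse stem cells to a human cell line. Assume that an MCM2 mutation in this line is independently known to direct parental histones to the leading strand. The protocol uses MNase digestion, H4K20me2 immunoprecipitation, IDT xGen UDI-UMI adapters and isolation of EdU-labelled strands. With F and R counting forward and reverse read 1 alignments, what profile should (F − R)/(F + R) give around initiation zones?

Model answer. The prediction has two links, one from biology to molecule and one from molecule to read. Whenever a measurement distinguishes two complementary things, a mistake in the second link produces a convincing mirror image of the truth.

Right of an initiation zone, the nascent leading strand is the forward strand. If read 1 matched it, scores would be positive on the right and negative on the left. However, SCAR-seq libraries with these adapters are reported to yield the complementary strand. We should therefore suspect the reverse profile, positive on the left and negative on the right, which could be mistaken for lagging bias.

The report offers neither a mechanism nor a direct adapter comparison, so the transferred protocol needs its own check. This mutant supplies one, because its bias is known. Establish that the software does not already exchange strands, then multiply the score by −1, giving (R − F)/(R + F). The mutant should now be negative on the left and positive on the right. If it is mirrored, let the control overrule the formula before analysing any uncharacterised line.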